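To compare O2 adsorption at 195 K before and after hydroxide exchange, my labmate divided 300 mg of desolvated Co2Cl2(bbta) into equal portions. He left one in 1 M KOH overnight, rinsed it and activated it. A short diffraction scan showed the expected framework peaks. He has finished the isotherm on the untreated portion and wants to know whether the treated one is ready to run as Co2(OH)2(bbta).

Remake the sample by soaking the untreated 150 mg in 150 mL of 1 M aqueous ammonia three times, for 24 hours each at room temperature, filtering and renewing the solution between rounds. The KOH he used has over 200 times as much free hydroxide and can turn part of the cobalt into Co(OH)2. The remaining framework would still give its usual peaks, while the extra solid would make O2 capacity look too small.

After the exchange, steep the powder in water for three days, replacing it daily and continuing until it is no longer basic. Collect it, rinse it with methanol and evacuate it for 12 hours at 160 °C. Handle it under nitrogen afterward. Good material should take up roughly 7 to 8 mmol/g of O2 at 195 K and 1 bar, a little over twice as much as the chloride.

Outcomes elsewhere are mixed, so his first batch may be sound. He can find out by measuring chlorine, carbon and nitrogen in both products and running slower scans for Co(OH)2, whose weak peaks can be buried by cobalt fluorescence.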